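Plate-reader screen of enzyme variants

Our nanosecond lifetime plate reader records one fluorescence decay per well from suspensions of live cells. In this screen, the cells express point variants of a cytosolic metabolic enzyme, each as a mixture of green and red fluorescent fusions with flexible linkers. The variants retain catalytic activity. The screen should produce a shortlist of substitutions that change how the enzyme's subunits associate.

1. Give every variant its own green-only wells on the same plate as its green-plus-red wells. A substitution remote from the tag may come with a baseline lifetime change as big as a real hit, even in an active enzyme. One wild-type control column would score that change as altered association.

2. Read replicates with identical settings, and compare the green-only wells first. Such shifts are poorly understood, so this is how you learn whether your panel has any.

3. Sequence outlying constructs and scan their emission. Displaced spectra require another look at channel crosstalk, detection corrections and the Förster radius.

4. Score each variant as E = 1 − τ(green plus red)/τ(its green-only wells), with amplitude-weighted lifetimes. Investigate negative scores, because they suggest an unsuitable reference.

5. Vary the red construct's dose, measure expression and include a non-interacting cytosolic pair, since concentration also influences transfer.

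6. Confirm shortlisted variants with a separate binding assay, because a well's average lifetime cannot establish how many subunits assemble.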